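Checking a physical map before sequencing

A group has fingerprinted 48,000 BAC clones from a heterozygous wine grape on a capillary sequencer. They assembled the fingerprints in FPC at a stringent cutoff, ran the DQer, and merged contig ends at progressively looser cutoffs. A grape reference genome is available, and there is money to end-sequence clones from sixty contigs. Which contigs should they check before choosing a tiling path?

Rank contigs by questionable (Q) clones divided by total clones, and start above roughly 20%. Checking only weak merges misses chimeras formed in the initial build. Their strong band sharing often survives both the DQer, which merely retries stricter cutoffs, and rebuilding at 1e-60.

Align repeat-masked end sequences from along each candidate. Split only on such independent evidence, for example when two chromosomes each anchor at least two clones. The threshold rests on little evidence and laboratories report mixed results, so check random low-Q contigs too and compare confirmation rates.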